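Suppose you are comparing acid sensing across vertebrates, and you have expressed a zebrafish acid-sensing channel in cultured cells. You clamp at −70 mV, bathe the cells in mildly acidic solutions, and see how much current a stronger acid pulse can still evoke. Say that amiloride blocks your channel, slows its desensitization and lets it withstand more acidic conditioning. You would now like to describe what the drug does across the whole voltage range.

You might put block in the pore and assign everything else to an outside site that ignores voltage. But amiloride is a cation, and in ASIC3 its shift of steady-state desensitization almost disappears at positive voltage, where block weakens. Think of a foot being pushed out of a door. Its slowing of desensitization carries on regardless, so one gating effect cannot vouch for another.

Does your fish channel behave that way? You will have to test it. Start at pH 8, condition for 20 seconds with or without drug, and give a drug-free test pulse. Try longer conditioning too, since amiloride can delay equilibration. Do this at −70 and +50 mV, matching calcium and pipette solutions. Fit each curve with a free slope, and subtract the drug midpoint from the control midpoint. Then measure block and decay at both voltages.

An effect that fades suggests a site within the membrane field, while one that stays suggests a site outside it. And if an extracellular mutation erases the shift? Look at its drug-free curve first. You may have altered the gate and left binding intact.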